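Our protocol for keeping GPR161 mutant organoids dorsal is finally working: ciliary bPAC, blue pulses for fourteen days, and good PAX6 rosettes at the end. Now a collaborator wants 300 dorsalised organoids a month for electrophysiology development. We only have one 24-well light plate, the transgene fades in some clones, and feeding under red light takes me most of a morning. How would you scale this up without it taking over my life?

I'd drop the light for production. If your collaborator just needs dorsal tissue, use wild-type cells with dual SMAD inhibition (100 nM LDN193189 and 10 µM SB431542), adding 2 µM XAV939 for cortex. Four 96-well plates a month covers 300 with losses.

If they need the GPR161 mutant:

1. Use continuous forskolin over the same fourteen days, since sustained cAMP can keep this mutant dorsal without being targeted to cilia. Pilot 500 nM first, trying 1, 3 and 10 µM only if rescue is incomplete. Smoothened inhibitors may not rescue this genotype.
2. Compare PAX6, NKX2.1 and GLI1 against your light protocol, as the rescue may not be equally strong, and wash out well before recording, since cAMP alters excitability.
3. If only ciliary bPAC works, knock it into AAVS1 under CAG to limit silencing, bank early vials, and use a timed LED panel over 96-well plates, matching irradiance and checking temperature. Multichannel feeding will shorten your mornings.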